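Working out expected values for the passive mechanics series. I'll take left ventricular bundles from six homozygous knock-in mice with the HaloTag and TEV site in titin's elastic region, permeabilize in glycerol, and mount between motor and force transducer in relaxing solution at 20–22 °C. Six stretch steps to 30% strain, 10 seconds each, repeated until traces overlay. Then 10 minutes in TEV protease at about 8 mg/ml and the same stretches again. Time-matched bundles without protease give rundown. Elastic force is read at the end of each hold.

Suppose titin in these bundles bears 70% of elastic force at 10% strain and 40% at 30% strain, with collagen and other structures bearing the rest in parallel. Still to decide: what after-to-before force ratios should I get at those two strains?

If your ratios proved misleading despite stable time-matched bundles, the cause would probably lie in the protease incubation, which those controls never experience. At 8 mg/ml, could the enzyme soften something besides titin? Lowering the ratio at 30% strain by 0.1 would require losing a sixth of the non-titin force within ten minutes. TEV is highly selective for its ENLYFQ-G/S motif, and native collagen is a very poor substrate, so that is unlikely with purified enzyme in relaxing solution. Treating wild-type bundles would confirm it.

Those controls would also miss incomplete cleavage, which would leave the ratios too high. However, every titin molecule in your homozygotes carries the site, the enzyme is in large excess, and a protein of roughly 27 kDa should penetrate thin permeabilized bundles within minutes. Cleavage should be nearly complete, and a titin gel afterwards would show it.

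Cutting the elastic region removes titin's contribution and leaves the parallel structures bearing their original load at each length. Expect after-to-before ratios of about 0.30 at 10% strain and 0.60 at 30% strain. Keep the original length as your strain reference, and divide each measured ratio by the corresponding time-matched ratio to correct for rundown.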